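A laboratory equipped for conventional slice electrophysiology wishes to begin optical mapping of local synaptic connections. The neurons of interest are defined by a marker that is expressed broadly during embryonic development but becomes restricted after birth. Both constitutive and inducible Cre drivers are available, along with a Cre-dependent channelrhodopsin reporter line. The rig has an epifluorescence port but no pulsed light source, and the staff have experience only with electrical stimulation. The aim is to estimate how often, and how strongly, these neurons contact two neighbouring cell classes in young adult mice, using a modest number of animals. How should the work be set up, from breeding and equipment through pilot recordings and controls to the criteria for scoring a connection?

Use the inducible driver with postnatal tamoxifen, and record from target cells during widefield LED stimulation. Constitutive Cre would permanently label the broad embryonic population.

1. Cross the driver to homozygous reporter mice. Once the marker has become restricted, give tamoxifen, starting at 75 mg/kg intraperitoneally for three to five days, and wait at least three weeks, matching the interval across animals. Photocurrents can take that long to reach spike threshold, so earlier recordings may miss real connections. Check specificity and labelling efficiency by immunostaining or in situ hybridisation.

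2. Fit a TTL-triggered 470 nm LED and suitable filter cube to the epifluorescence port, and measure power under the objective. Start with 1 to 5 ms pulses at 1 to 10 mW/mm², 15 to 20 seconds apart.

3. Use two or three pilot mice to find a waiting period and settings, including pulse rate, that reliably give one spike per pulse in labelled cells, preferably in cell-attached recordings. Minimise fluorescence searching, which also activates channelrhodopsin. If expression is inadequate, wait longer or use a Cre-dependent AAV.

4. Record both target classes in each animal at similar depths and distances from labelled cells, including biocytin to confirm identity. Hold near -70 mV for excitatory currents or, with a caesium-based, low-chloride internal, near 0 mV for inhibitory currents. Reject recordings if series resistance exceeds about 25 MΩ or drifts by 20%.

5. Include an uninduced mouse to check for leaky recombination and a Cre-negative mouse for background expression and light artefacts. Confirm the transmitter with antagonists.

6. Set scoring criteria beforehand, such as time-locked responses exceeding three standard deviations of baseline noise in at least half of 20 trials. Short latency and jitter below about 1 ms suggest direct input. Verify a subset by abolition in 1 µM TTX and recovery on adding 100 µM 4-AP. The high-frequency following test used with electrical stimulation can reject direct inputs if the labelled cells cannot follow light at that rate.

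Aim for 15 to 20 cells per class across five or six mice, enough to reveal only large differences, and account for animal in the analysis. Report the proportion responding and their response amplitudes as population input, because widefield light recruits an unknown number of presynaptic cells.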